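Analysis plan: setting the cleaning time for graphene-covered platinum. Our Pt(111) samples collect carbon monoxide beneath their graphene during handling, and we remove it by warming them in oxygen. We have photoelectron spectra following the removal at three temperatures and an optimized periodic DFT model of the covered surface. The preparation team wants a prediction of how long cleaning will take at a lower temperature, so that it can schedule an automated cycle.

The cleaning time depends exponentially on barriers, which depend on where the graphene sits over the reactants. This lateral registry is unknown, and for a weakly bound film it can shift individual barriers by roughly 0.7 eV. Full relaxation lets the sheet slide to suit every intermediate, which an anchored sheet may not do. Freezing it prevents lifting and probably exaggerates repulsion. We will therefore carry two limiting cases through to the schedule.

1. We will build every state from the optimized starting structure, always relaxing the adsorbates and upper platinum layers.
2. In one series, we will fix x and y of every graphene atom at their starting values and leave z free. In the other, we will free all graphene coordinates and record the sliding.
3. We will run nudged elastic band calculations within each series, at the coverage where each step occurs, with uncovered platinum as a reference. Energies from different series will never be mixed.
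4. Both series will include oxygen entry and carbon dioxide escape through edges or defects. Endpoint energies miss these barriers, and entry could control the whole process.
5. We will convert free energy barriers using k = (k_BT/h) exp(−ΔG‡/k_BT), with site area and pressure factors, and solve a separate kinetic model for each series.
6. We will scale each step's forward and reverse constants together, preserving equilibrium, to find which steps control cleaning. To check for trapping, we will estimate product coverage as its formation rate per site divided by its escape constant.
7. We will compare both models with the measured rates and apparent activation energy before extrapolating.

If the predicted times agree, the film treatment does not affect the schedule. Otherwise, we will report the range and plan around its longer end. Absolute computed rates can be wrong by orders of magnitude, so a spectrum taken after the first cycle will check the setting.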